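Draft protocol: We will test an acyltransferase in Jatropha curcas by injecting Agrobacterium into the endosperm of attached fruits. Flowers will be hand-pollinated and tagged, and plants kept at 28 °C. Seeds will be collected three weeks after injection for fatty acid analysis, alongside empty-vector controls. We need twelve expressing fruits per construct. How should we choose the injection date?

Comments: Bacterial infection might itself alter the oil, but your empty-vector controls account for that.

The date matters because one organ has to take an injury and then keep developing for weeks. Treating early gets ahead of the process you want to change, but immature tissue may not recover, possibly because it is still dividing. Here the injury is the injection, and the wait is three weeks. An early date could leave you without any oil to analyse.

In castor, a relative, seeds injected 20–30 days after pollination nearly all abort within 20 days. The best compromise is about day 40, when oil synthesis is fastest, and even that costs 50–60% of fruits. For Jatropha this is only a suspicion, and the calendar may differ, so add these steps:

1. Dissect spare fruits to find when endosperm is well defined, accumulating oil and not yet drying.
2. Pilot three ages across that window, starting with castor's settings: optical density 0.2 and a second hole to release pressure.
3. Count survivors after the full three weeks, and confirm expression.
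4. Choose the earliest age that yields enough, and divide twelve by its fraction of expressing survivors to get the number to inject.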